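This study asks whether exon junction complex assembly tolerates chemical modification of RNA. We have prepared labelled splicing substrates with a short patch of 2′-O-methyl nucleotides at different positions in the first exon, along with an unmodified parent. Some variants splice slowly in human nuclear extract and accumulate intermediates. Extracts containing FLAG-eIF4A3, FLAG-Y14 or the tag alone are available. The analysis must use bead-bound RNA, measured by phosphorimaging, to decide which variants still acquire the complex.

The primary endpoint is recovery in 1% Empigen BB. A conventional gentle pulldown could make a blocking modification look harmless, because eIF4A3 can accompany a stalled spliceosome without closing on the exon. Empigen disrupts that association and spares the closed eIF4A3–MAGOH–Y14 clamp. No UV step is required, even for Y14, which is linked to the RNA through eIF4A3.

1. Splice for about two hours with the tagged extract present from the outset, since these subunits barely exchange later.
2. Immunoprecipitate half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the remainder, supplement the binding buffer and all washes with 1% Empigen.
3. Digest with proteinase K, extract the RNA and run it alongside input equivalent to 12% of each half.
4. For each RNA species, calculate recovery as 0.12 × (pulldown − tag-only background) / input signal.

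A variant passes if both baits recover it in Empigen. Resistance has been established only qualitatively on one substrate family, so we will estimate detergent losses from the parent's spliced mRNA in the paired halves.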